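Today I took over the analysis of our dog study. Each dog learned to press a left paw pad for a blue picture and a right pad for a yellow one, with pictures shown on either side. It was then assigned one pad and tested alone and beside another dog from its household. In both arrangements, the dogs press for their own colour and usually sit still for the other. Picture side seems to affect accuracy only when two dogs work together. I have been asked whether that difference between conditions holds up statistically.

Can I trust the flat solo result? I would doubt it if the dogs had carried over a habit of responding on every trial from their two-pad training. With balanced trials, that pins compatible and incompatible accuracy at 50%, and the animals need go/no-go training before the control means anything. But these dogs sit still for the other colour, including when alone. They already withhold selectively, so I will run the ordinary analysis without retraining.

I will code each trial by whether the picture appeared on the side of its assigned pad. Then I will fit a binomial mixed model of accuracy on compatibility, condition and their interaction, allowing for dog and pair. The interaction answers the question, and I will report each effect with its interval. Since labs differ in what they find with solo tasks, my summary table will include press rates for both colours for anyone to check.

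If the interaction holds, picture side matters more in company. Calling that co-representation would still take a matched nonsocial control, because the second dog could simply be a spatial landmark.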